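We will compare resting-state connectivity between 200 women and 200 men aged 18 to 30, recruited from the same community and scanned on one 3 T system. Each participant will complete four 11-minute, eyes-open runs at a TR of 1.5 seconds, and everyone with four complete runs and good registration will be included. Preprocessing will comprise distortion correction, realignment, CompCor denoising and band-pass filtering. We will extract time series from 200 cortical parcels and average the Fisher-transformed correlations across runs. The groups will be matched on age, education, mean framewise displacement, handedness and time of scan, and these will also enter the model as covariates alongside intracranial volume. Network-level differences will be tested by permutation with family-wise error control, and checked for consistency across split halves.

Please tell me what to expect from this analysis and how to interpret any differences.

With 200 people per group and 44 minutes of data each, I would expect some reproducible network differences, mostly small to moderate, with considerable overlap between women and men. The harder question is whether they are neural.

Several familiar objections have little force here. One scanner and one community limit site effects, and permutation testing handles multiplicity. Motion needs a closer look, because I should ask whether matching a summary matches the thing summarized. Steady jitter, slow swings and rare jerks can give the same mean displacement while affecting correlations differently. If women and men differ in those patterns, the bias could survive your model and replicate across split halves. I cannot predict its size or direction.

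I would describe each displacement trace by its level, spread, skewness, maximum, frequency balance and temporal persistence, average these across runs, and compare the groups. Then enter their leading principal components as covariates, adding components until the motion features no longer predict residual connectivity in a permutation test.

Report the group effect with mean displacement alone and with this fuller adjustment. Differences that survive are robust to measured motion, although breathing could still contribute. Those that shrink are ambiguous, since adjustment can also remove real group variance.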